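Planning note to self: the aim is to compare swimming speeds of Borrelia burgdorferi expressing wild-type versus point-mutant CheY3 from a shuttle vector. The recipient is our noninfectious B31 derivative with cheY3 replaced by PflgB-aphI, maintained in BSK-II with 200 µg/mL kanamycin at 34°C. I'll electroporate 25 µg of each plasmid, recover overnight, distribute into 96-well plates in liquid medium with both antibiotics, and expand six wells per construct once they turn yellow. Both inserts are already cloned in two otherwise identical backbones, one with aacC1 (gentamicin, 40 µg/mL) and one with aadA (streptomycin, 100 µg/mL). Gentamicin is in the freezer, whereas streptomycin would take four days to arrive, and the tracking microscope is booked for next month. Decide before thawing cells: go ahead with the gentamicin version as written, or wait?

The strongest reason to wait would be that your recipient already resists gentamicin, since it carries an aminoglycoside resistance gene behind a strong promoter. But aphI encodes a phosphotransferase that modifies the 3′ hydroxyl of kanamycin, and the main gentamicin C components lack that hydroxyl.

So the known reaction gives no reason to expect protection. Still, that is an argument about one reaction, and you are relying on whole cells failing to grow for weeks. Nothing in your note says that this recipient has been tested against either second drug. Waiting costs four days, whereas a failed selection could cost several weeks and your microscope booking.

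Only experimental evidence, limited so far, indicates which choice is safe, since the chemistry points the wrong way. The PflgB-aphI cassette gives B. burgdorferi modest gentamicin resistance, for reasons that remain unconfirmed. Untransformed cells can grow at your planned 40 µg/mL and need about 80 µg/mL to inhibit them, so yellow wells would not identify transformants. The cassette gives no comparable protection against streptomycin.

Since you already have both inserts in the aadA backbone, wait for the streptomycin. Order it today and thaw the cells so that the culture is ready when it arrives, which absorbs much of the delay. Select with 100 µg/mL streptomycin and 200 µg/mL kanamycin. Include cells electroporated without DNA at the same density, since growth in those wells would expose a failed selection in your own strain, and confirm the plasmid by PCR in the cultures you expand.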